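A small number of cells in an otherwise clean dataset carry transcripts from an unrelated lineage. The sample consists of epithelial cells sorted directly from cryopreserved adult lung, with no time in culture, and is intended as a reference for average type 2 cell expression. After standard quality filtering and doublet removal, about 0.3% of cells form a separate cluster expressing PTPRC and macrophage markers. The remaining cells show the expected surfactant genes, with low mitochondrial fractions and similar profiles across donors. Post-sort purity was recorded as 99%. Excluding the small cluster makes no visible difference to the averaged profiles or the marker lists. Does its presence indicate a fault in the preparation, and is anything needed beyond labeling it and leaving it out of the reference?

No, this doesn't indicate a fault. Macrophages are abundant in lung and a few routinely get through an epithelial sort, helped by their autofluorescence. A 0.3% cluster is well within what 99% purity allows.

Labeling it and leaving it out is enough. The cells cluster separately, the type 2 profiles agree across donors, and you have already shown that exclusion doesn't change the result, so there is no reason to re-sort or add further correction.

Keep the cells annotated in the full dataset, and note the markers, the number removed and the unchanged averages in your methods. Then go ahead and build the reference, averaging within each donor first so that the largest sample doesn't dominate.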